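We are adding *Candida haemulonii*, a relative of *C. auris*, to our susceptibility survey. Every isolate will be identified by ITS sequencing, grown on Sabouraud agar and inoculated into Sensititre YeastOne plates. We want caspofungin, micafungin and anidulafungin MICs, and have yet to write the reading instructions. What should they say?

Misidentification is the usual fear in this group, but sequencing covers it.

I would think harder about the plate, which displays chemical activity when you want to know about multiplication. Cells held back by a drug may still metabolize enough to trigger an indicator, making the drug look weaker than it is. Wild-type *C. auris* can do this across the entire caspofungin row, leaving it pink. I can only suspect the same of your species, but it would inflate your resistance rate.

In *C. auris*, the remedy is to read all-pink caspofungin rows at about 50% growth reduction against the drug-free control, whatever the color. The other two drugs are still read by color, with MICs above 0.25 mg/L prompting *FKS1* sequencing. Neither adjustment is validated for your organism, so pilot them. Have two blinded readers record both color and growth, run reference microdilution from the same suspension, and sequence *FKS1*. If the artifact is present, all-pink wild types should show reduced growth and low reference MICs. Choose your rule after counting errors in both directions.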